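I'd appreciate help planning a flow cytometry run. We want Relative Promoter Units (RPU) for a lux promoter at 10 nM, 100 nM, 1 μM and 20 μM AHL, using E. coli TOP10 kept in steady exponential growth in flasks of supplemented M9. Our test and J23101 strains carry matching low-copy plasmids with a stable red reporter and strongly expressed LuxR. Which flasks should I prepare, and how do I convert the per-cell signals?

Most people would start with a pair of flasks at each dose, one test and one reference. Here that would inflate your results, because AHL together with LuxR represses J23101. Expect the reference to keep only about a quarter of its output at 20 μM, and more at your lower doses. This happens inside the cells, so a cytometer is as exposed to it as a plate reader.

Prepare test flasks at all four doses and with solvent alone. For each replicate, prepare just one reference flask, with equal solvent and no AHL. Include nonfluorescent cells for background.

Once fluorescence is steady, read everything with the same settings and gates, and subtract background from the mean per-cell signal to get M. Measure each flask's growth rate μ too. A stable reporter is lost mainly through dilution, so for similarly sized cells, μM serves as the synthesis rate.

Calculate RPU = μM(test at each dose)/μM(solvent-only reference). Use that one denominator throughout, and record that it came from cells with LuxR but without AHL.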